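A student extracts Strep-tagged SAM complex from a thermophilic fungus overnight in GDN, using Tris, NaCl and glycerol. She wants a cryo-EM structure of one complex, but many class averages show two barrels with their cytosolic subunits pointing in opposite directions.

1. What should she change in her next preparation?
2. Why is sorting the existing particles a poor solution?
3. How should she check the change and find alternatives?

1. She should include 200 mM arginine from solubilization through affinity elution, checking the pH, and omit it during size exclusion.
2. The inverted pairs form artificially in detergent. Rejecting them wastes material, while retaining them confounds interpretation of the gate.
3. She should compare concentrated preparations made with and without arginine by blue-native PAGE, expecting more monomers but some remaining dimers. Thermal unfolding and aggregation screens can suggest other additives. Each needs the same gel test after inclusion from extraction, because stability does not establish oligomeric state.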